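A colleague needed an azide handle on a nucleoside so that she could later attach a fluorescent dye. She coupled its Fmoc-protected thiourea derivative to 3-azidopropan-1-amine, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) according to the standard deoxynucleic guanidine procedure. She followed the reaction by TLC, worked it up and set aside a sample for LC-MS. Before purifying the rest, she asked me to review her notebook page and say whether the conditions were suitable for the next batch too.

Her conditions are suitable. What I check first in this kind of coupling is the class of the incoming amine, because that decides whether TMP is an acceptable base. With a secondary amine, such as the ring nitrogen of a morpholino monomer, TMP competes for the carbodiimide made from the thiourea. Its adducts then dominate the side products, and the remedy is to swap it for plenty of N-ethylmorpholine.

She used 3-azidopropan-1-amine, an unhindered primary amine. Iodine with TMP is an established way to couple primary amines, which reach the intermediate far more easily than the crowded base does. The difficulty with secondary partners gives her no grounds for reworking the reaction.

I advised her to finish in the normal way. TLC shows only whether the thiourea has gone, so she should run the sample she saved and look for the guanidine at the combined neutral masses of thiourea and amine minus 33.99 Da. Once that is confirmed, she can purify the material and use the same conditions, TMP included, for the next batch.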